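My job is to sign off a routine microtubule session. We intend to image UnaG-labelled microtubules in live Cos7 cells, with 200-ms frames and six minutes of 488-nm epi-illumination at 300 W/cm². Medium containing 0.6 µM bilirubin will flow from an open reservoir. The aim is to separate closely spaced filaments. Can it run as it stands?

I notice that we'd be constantly replenishing oxygen around a label that light oxidizes. The quicker that kind of reaction, the fewer photons escape beforehand, and the worse each position estimate becomes. Our reservoir would keep UnaG's flashes short, so neighbouring filaments could merge into one. The cells may freeze as well, probably from reactive oxygen.

I won't sign yet. UnaG needs bilirubin plus a scavenger, even in live cells. It carries on blinking, switches off roughly five times more slowly, and gives more photons. Cos7 cells survive over three hours after up to 15 minutes of such light.

I'll replace the flow with a generous static volume of phenol-red-free DMEM, 75 mM HEPES at pH 8 and 2% glucose. Right before imaging, I'll add 560 µg/mL glucose oxidase, 400 µg/mL catalase and our bilirubin.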